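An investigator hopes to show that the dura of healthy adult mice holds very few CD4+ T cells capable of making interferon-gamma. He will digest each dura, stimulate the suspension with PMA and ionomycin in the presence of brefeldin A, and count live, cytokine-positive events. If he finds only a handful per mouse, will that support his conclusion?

Start with what a cell must do to be counted. It must be recovered, remain alive, and accumulate detectable cytokine. Thus, observed producers = true producers × fraction recovered alive and acquired × fraction of those detected. A small product implies few true producers only if neither fraction is small, and his plan checks neither.

There is reason to examine the first fraction. Mouse dural immune cells, taken together, have substantially lower viability after stimulation in suspension than after stimulation in whole tissue followed by digestion. Order is the probable reason, without being established.

Matched duras should start with similar numbers, so running a few through each order, with the same reagents on the same day, reveals relative losses. Percent viability cannot do this, because discarding dead cells raises it. He should pool cells from the medium with each digest and calculate live CD4+ cells = live CD4+ events × beads added ÷ bead events. Cytokine signal against unstimulated controls checks the second fraction.

He should stimulate whole if that increases the live count without weakening signal, and report his result as producers recovered per dura.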